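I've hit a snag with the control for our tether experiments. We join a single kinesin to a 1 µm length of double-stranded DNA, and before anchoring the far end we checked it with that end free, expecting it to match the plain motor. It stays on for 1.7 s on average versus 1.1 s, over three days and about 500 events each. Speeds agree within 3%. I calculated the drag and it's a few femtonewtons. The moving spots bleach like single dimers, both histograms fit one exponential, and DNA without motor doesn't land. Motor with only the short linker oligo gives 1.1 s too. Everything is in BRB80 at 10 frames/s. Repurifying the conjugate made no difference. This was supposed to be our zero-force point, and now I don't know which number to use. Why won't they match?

Most likely the DNA makes the motor rebind before you can see it leave. Drag is negligible, but the conjugate diffuses away roughly ten times more slowly, and a brief detachment is invisible at 100 ms per frame. If a fraction p of escapes become rebindings, the duration rises by a factor of 1/(1 − p). Rebinding after about 35% of detachments would turn 1.1 s into 1.7 s, with the same speed and a single exponential.

Weak DNA contact with the microtubule is the runner-up, since it could prolong runs without supporting landing. Faster imaging is unlikely to settle it, as the gaps should last under a millisecond. I'd check in this order:

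1. If the samples use different labels, vary laser power and match tracking thresholds to exclude unequal bleaching or detection.
2. Add 50 to 100 mM KCl to both. A shrinking ratio supports either rebinding or electrostatic contact, and may give you a cleaner assay buffer.
3. Try shorter DNA, which diffuses faster and should bring the duration towards 1.1 s.
4. Substitute a bulky, neutral cargo with similar diffusion. Longer runs would favour rebinding, while 1.1 s would implicate the DNA itself.

Use 1.1 s as the motor's own zero-force duration, and report 1.7 s alongside it as the apparent, probably inflated, value with free DNA. Don't carry that factor over to the anchored tether. Under tension, recoil pulls a detached motor backward, so detachments show up as slips, which you should score separately as ends of attachments. Slips below your spatial detection limit will still merge runs, especially at low force, and could make rebinding look like a catch bond.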